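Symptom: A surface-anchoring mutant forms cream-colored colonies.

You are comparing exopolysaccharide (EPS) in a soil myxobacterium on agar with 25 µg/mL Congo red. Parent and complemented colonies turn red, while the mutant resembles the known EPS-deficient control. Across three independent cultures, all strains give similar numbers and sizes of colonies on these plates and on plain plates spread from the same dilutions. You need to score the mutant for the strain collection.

Likely cause: The mutant has less Congo red-binding EPS.

Pale growth can mislead when the dye inhibits a strain with a damaged envelope. In that case, fewer cells establish themselves or the survivors grow thinly, leaving less material to take up color. The warning is a drop in colony number or size on dye compared with plain agar.

Here, both number and size are unchanged at the concentration used for staining. Those observations come from separate colonies, so there is no dense spot to conceal losses. Growth inhibition does not account for the color, and you can score the plates in the ordinary way.

What to do:

1. Compare plates of the same age and medium batch, since color develops with time and depends on the medium.

2. Photograph all four strains with the same lighting, background and exposure. Turn off automatic color correction.

3. Choose well-separated colonies of similar size. Use the parent to define strong staining and the EPS-deficient control to define weak staining.

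4. Score the mutant as strong, intermediate or weak, with the labels hidden if possible. Record rough or smooth texture separately.

5. Check that the score agrees across the three cultures. If red and cream colonies appear together, restreak to check purity.

6. Score the complemented strain on the same scale. With growth unaffected, its restored color links the staining defect to the mutated gene.

What to record: Enter the mutant as showing reduced Congo red binding, consistent with reduced EPS and rescued by complementation. Note that colony number and size were unaffected by the dye, and attach the photographs and incubation conditions. Keep the score qualitative, because plate color does not give a percentage reduction. This entry needs no further work on dye tolerance or membrane permeability.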